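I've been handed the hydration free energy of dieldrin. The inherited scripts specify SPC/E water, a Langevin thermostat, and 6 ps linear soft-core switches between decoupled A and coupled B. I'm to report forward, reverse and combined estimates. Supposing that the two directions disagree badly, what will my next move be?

I'm asking for a big rearrangement on a short deadline. Anything driven faster than it relaxes trails behind, and catching up costs work that I can't recover. Here water would be squeezed out of the cage too late, so my forward estimate would make dieldrin look too hydrophobic.

I want coupling that pushes harder when water trails. Enveloping distribution sampling does that if s is negative and the offset moves: it tugs U_B − U_A toward the offset, opening the hole earlier with less waste. Soft-core stays in.

I'll need that difference's mean μ and standard deviation σ at each equilibrated end. Then I'll ramp the offset linearly from μ_A to μ_B, with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B) as my first guess. I must include the ramp in the work, add μ_B to the Bennett result, and check that dissipation drops against the inherited scripts.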